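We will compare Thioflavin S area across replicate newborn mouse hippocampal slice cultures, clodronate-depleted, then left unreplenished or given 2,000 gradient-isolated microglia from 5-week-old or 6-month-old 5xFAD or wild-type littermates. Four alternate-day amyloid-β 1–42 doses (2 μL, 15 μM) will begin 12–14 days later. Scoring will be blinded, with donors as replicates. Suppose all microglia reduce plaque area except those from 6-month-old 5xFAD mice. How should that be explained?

Let's draw the donors as a two-by-two grid of age and genotype. Older wild-type cells work, so age alone doesn't explain the failure. Young 5xFAD cells work, so genotype alone doesn't either. We lose protection only with cells that have spent months in an amyloid-laden brain.

Could those cells simply engraft badly? To leave plaque area at the unreplenished level, they would need a severe shortfall in survival or coverage. Our other groups show that both adult and transgenic cells tolerate transfer, and 12–14 days gives them time to spread and branch before the challenge. A near-total failure confined to one group is possible but unlikely, and Iba1 staining of the same slices would reveal it.

Could they bring amyloid with them? We add 120 pmol of peptide, about 540 ng, whereas even a rough allowance of a picogram per cell gives 2 ng of carryover. Seeds can matter beyond their mass, but depleted slices already form deposits without donor material, and seeding would have to cancel the entire benefit of functional microglia. That is a less likely explanation, though we would revisit it if plaque area clearly exceeded the unreplenished level.

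So we should read this as an acquired loss of the ability to restrain amyloid deposition, most likely from prolonged exposure to the diseased brain, which persists even in young tissue. Impaired uptake or degradation is the leading mechanism, although Thioflavin S area cannot separate the two. Because the microglia arrive before the peptide, our conclusion concerns preventing deposits rather than removing established plaques.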